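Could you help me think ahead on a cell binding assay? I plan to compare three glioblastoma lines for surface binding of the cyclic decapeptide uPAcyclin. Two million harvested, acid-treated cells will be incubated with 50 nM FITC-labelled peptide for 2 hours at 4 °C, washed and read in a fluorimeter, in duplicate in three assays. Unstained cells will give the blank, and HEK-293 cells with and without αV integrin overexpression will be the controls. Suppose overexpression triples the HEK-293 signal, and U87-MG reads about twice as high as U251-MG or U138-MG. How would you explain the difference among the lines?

I start with what the fluorimeter is measuring. At 4 °C there is little endocytosis, and the acid treatment should have removed endogenous ligands, so the signal should mostly represent peptide retained on available surface sites. Subtracting each line's own unstained blank takes care of differences in autofluorescence.

I do wonder whether the conjugate could stick through its fluorescein or to the membrane generally, since an unstained blank would not reveal that. To explain the whole result, U87-MG would need to retain enough extra conjugate nonspecifically to equal the entire signal of either other line. But fluorescein is negatively charged at neutral pH and not especially sticky, 50 nM is a low concentration, and the cells are washed. More tellingly, adding αV to the same HEK-293 background triples the signal, so roughly two thirds or more of the reading in those cells depends on αV. Dye sticking gives me no good reason to expect that. Some background is likely, but I doubt it creates the ranking.

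I also consider cell size, because equal cell numbers need not mean equal membrane area. Doubling the area takes a diameter about 1.4 times larger, so size could contribute, and the diameters from a cell counter would show how much. That would affect a claim about receptor density, while leaving binding per cell as measured.

My reading is that U87-MG most likely carries more accessible αV integrin binding sites per cell than U251-MG or U138-MG. With one peptide concentration, I would report twice the binding without claiming exactly twice the receptors, since β subunit partners and activation state can affect occupancy. To firm up the explanation, I would measure surface αV, αVβ3 and αVβ5 by flow cytometry and add tubes with a hundredfold excess of unlabelled peptide. I expect U87-MG to show the most surface αV and the most displaceable binding.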